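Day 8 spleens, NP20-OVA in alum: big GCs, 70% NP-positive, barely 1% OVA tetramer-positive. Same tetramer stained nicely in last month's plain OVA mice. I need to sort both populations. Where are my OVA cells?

Most likely they were outcompeted. With about twenty NP groups per OVA, hapten-specific B cells get a large avidity advantage, while conjugation modifies lysines and may also mask or distort native OVA epitopes. A day 8 response dominated by NP is expected, and some of the remaining cells may recognize altered OVA that your tetramer cannot detect.

The other possibility is a staining problem, from tetramer aging or interference in the combined panel. Stain with tetramer alone and with both probes, alongside cells from a plain OVA mouse, frozen if you have them. If that control fails, replace the tetramer. If only the combination fails, check compensation and add the tetramer first, for 30 minutes on ice.

For the next round, lower the hapten density so both populations coexist. Roughly NP3-OVA favors OVA cells, while NP9-OVA favors NP cells but leaves a sizeable OVA population. Batches vary, so pilot both in a few mice, 50 to 100 µg in alum, on days 8 and 14. If OVA cells remain scarce, mix in unconjugated OVA. If the populations needn't share an animal, separate NP-OVA and OVA groups are the surest route.

Your present 1% may still be sortable, since 200,000 GC cells would contain about 2,000 before losses, enough for single-cell or low-input work. Pool spleens, deplete IgD-positive cells, and require binding to OVA tetramers in two colors while excluding NP and streptavidin-only binders, because background matters at that frequency.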